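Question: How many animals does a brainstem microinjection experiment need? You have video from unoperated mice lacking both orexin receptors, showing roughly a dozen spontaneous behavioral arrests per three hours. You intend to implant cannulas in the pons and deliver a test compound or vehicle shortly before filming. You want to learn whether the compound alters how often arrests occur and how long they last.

The usual approach discounts the unoperated rate by half or two thirds for surgery, which can still overestimate the control rate seven- to tenfold. Although intraperitoneal saline leaves arrests near baseline, a pontine implant plus a recent vehicle infusion can nearly abolish them. The evidence is thin and does not cover other targets or remote infusion, so verify it locally.

1. Assume vehicle counts will be 5% of unoperated counts, here 0.6 per session, and check the design at 2% and 10%. Expect at least half of vehicle sessions to be blank.

2. Film pilot animals preoperatively, after healing with no infusion, and after vehicle. This distinguishes the implant's contribution from the infusion's. Substitute the measured rate for your assumption.

3. Consider the direction of effect. Large increases remain detectable, but testing suppression requires a higher vehicle rate. Pilot extended recovery, habituation, remote infusion or palatable food, all unproven. Do not count on a running wheel to preserve arrests.

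4. Give every mouse every treatment in random order, four or five days apart. For 80% power at a two-sided 5% level, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is the vehicle count per mouse summed over sessions and R is the rate ratio. A doubling needs about 6 mice at m = 4, but 41 at m = 0.6, where a halving needs 82. Session variability raises these numbers, so confirm them by negative binomial simulation from your pilot.

5. Analyze frequency and duration separately. Durations are roughly exponential, so the mean of N arrests has a relative standard error near 1/√N. A handful cannot establish that duration is unchanged.

6. Test drug against vehicle within implanted mice, and score wheel running and inactivity for general behavioral changes. Show preoperative counts too, because an increase that falls short of them may partly be relief from the procedure's suppression.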